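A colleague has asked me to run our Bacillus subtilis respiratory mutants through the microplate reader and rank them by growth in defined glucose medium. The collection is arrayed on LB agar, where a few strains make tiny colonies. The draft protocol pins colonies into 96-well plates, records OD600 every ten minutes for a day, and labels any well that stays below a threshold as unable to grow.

The reader will give the same flat trace for a strain that cannot use this medium and one that cannot manage the jump into it. Pinning from LB changes the nutrients just as the cells enter liquid, and replicate wells would only repeat that jump.

I know of one qualitative precedent, a Bordetella bronchiseptica mutant with a single oxidase that fails in defined broth straight from blood agar but grows after passage on the matching defined agar. Whether Bacillus does this is something my layout must reveal.

I will solidify the complete assay medium with 1.5% agar and passage the array on it once, wild type included, waiting for the slow colonies. Then I will suspend cells from that plate and from fresh LB, equalize their densities, and load both sets in triplicate. Pinning alone would underinoculate the tiny colonies.

Strains that fail from both sources get scored as defective. Any that grow only from defined agar get flagged for culture history and sequenced against their stocks for suppressors. I will rank only cultures that followed the same route.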